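A straight helix runs through the herpes protein gB both before and after membrane fusion. Structural biologists insert helix-breaking prolines to prevent the later shape, but obtain an open intermediate, probably because the original closed shape needs that straight helix too.

Two aspartates in an intramembrane protease also do double duty. They cut substrates and help to hold an uncut partner, protecting it. Mutate either and protection disappears, falsely suggesting that it requires cutting. In both proteins, striking at one property costs another that was meant to remain.

Exercise

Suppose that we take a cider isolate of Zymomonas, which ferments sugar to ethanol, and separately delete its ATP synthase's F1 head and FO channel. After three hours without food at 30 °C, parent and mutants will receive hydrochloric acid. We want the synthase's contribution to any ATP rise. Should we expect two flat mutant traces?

Solution

We can't count on it. Like the prolines and aspartate substitutions, each deletion may reach beyond its target, and the two may differ. The property meant to remain is fermentative ATP production. A mutant that loses it could look like the perfect blank while making the synthase seem responsible for everything.

In laboratory Zymomonas, the starved F1 deletion can stay flat after acid yet also respond poorly to glucose. The FO deletion can respond normally to glucose and still gain some ATP after acid. No shared part is known to explain this, and the cider isolate may differ, so its blank must be chosen by testing.

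Give all three starved strains parallel acid, mock and 5 mM glucose pulses. Treat a flat acid trace as inconclusive wherever the glucose response is weak. Estimate the synthase's contribution, provisionally, only against a mutant whose glucose response equals the parent's.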